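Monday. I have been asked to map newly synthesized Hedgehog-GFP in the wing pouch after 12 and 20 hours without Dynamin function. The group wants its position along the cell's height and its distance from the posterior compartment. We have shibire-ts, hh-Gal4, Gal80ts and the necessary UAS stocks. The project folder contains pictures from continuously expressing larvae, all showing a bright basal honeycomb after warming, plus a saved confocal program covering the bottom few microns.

The honeycomb can't tell me where to look. Those discs held Hedgehog before they were warmed, so I may be seeing old protein rearranged, or the effect of a bigger dose. When synthesis and the block begin together, I should get discrete puncta, more of them apical, and no basal coating. The saved program would miss much of what I'm after.

I'll therefore combine Gal80ts with shibire-ts, so that one move from 18°C to 32°C starts both. Producing cells get wild-type Dynamin and a red marker. I need uninduced, unblocked and continuously expressing controls alongside. Dissections must be quick, because cooling on the bench could let endocytosis resume.

Every stack will run from the basal surface through the lumen in 0.5 µm steps. I'll choose figure planes after viewing XZ projections, probably apical and subapical ones, taking care not to count expressing peripodial cells.

Uninduced discs will set my intensity and size thresholds. I'll begin at 0.03 µm³ and adjust until few false objects remain.

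For each particle I want the shortest 3D distance to the red source. I'll bin these, divide by that disc's total and only then average, so particle-rich discs don't dominate. Each disc gives me a median, a 90th percentile and a fraction inside the high-Patched stripe, roughly 8 µm wide. The block may stretch the tail by a few microns while barely moving the median.

I can't assume dots are endosomes, so I'll score them against cortical phalloidin and Patched in orthogonal views. With a good block, nearly all should be at surfaces, and cytoplasmic Patched-positive ones should disappear. A honeycomb in my induced discs would send me looking for leakage at 18°C.

These expectations rest on limited evidence, so I'll check them disc by disc. My report will describe where tagged, Gal4-driven protein accumulates and leave the route open, since fixation may destroy fine basal protrusions.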